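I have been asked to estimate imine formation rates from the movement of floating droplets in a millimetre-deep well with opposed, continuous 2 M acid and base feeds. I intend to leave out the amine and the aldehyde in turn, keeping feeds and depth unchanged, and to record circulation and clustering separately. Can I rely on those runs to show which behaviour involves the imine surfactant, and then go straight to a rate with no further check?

For deciding what involves the product, yes. Each omission prevents imine formation while preserving the feeds, which are known to produce vortices without product in one such emulsion. Whatever disappears or clearly weakens both times I can credit to the imine, while a change in just one run points to that precursor.

A rate is a further claim. Nothing here shows that extra speed or clustering is proportional to imine production. I will use the omissions to choose a product-dependent signal, then calibrate it against a direct imine assay before quoting any rates.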